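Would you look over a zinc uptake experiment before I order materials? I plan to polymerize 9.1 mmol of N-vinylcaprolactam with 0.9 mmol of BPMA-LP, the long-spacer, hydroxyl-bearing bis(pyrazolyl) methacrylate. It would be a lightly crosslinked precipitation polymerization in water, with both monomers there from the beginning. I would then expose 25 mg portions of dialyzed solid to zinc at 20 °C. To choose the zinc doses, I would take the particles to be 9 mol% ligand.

Your estimate is sound. It would fail with a short-spacer pyrazole methacrylamide, because batch polymerization with N-vinylcaprolactam in water concentrates those monomers in the particles, to about twice the feed or, at worst, to pure comonomer. You are using BPMA-LP, a long-spacer methacrylate whose incorporation in this reaction tracks the feed over 5–15 mol%. Your 9 mol% sits comfortably within that span.

Make and dialyze the microgel as proposed. Leaving out the small amount of crosslinker, calculate the average repeat-unit mass as 0.09M + 0.91 × 139.2, where M is the molar mass of BPMA-LP in grams per mole. Divide 0.025 g by that average and multiply by 0.09 to obtain the moles of ligand in each portion. Then multiply by each zinc-to-ligand ratio you want to examine.

BPMA-LP particles tend to clump when heated, but your uptake experiment stays at 20 °C. Order the materials and set the zinc doses from 9 mol%.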